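If the test bacteria survive, a microbiologist tends to assume that no antibiotic was made. But luminous test cells set in agar over a real producer can persist as a bright ring, probably because the compound spreads poorly through the gel. Adding them in broth misses fewer producers. In general, anything that separates an agent from its target can create a false negative.

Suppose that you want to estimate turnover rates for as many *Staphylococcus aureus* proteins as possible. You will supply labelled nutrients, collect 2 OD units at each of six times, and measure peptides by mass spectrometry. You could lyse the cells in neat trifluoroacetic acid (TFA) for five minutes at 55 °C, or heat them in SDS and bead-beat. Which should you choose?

The first option depends on a chemical crossing a dense layer unaided, so the cases line up as follows.

| Part | Antibiotic screen | Turnover experiment |
|---|---|---|
| Agent | Antibiotic | TFA |
| Suspected obstacle | Agar | Cell wall |
| What is missed | Real producers | Measurable proteins |

The wall's role is unconfirmed, but expect TFA to give only about a third as many peptides, leaving many proteins without a rate. It works well in several other species, and even here it kills completely and gives an ordinary protein yield. Lysis must therefore be validated by peptide identifications in the organism under study.

Agar can simply be left out, whereas a wall has to be broken, so choose bead-beating. Heat each sample in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica at 6.5 m/s for three 45-second cycles, clarify, and remove the SDS with SP3 beads before digestion. Confirm peptide depth on an unlabelled sample before starting the time course.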